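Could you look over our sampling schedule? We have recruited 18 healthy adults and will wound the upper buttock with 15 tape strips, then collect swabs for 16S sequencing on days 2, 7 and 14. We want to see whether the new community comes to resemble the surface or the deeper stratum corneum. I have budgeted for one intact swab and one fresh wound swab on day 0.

Replace the fresh wound swab with one taken after about 10 strips. By 15, bacterial DNA is usually undetectable, so you would probably measure distance from contaminants and underestimate recovery.

On the left buttock, swab separate patches after 0, 5 and 10 strips. On the right, strip three unswabbed patches 15 times and sample one per visit. Compare each with that volunteer's surface and deep references.

Not every lab finds the same limit, so first confirm by qPCR that 10 strips with your tape leave a signal above blanks. If they don't, go shallower.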